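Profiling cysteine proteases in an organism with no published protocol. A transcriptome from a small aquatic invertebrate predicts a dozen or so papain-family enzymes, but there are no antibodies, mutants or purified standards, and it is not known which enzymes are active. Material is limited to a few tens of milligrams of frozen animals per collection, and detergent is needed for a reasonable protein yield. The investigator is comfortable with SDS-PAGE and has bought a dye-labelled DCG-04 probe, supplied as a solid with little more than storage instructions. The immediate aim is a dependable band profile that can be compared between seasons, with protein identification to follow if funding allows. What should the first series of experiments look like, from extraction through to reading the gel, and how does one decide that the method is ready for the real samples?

Develop the method on one pooled batch of spare animals, counting only bands that E-64 blocks.

1. Dissolve the probe at 1 mM in dry DMSO and freeze dark aliquots. It is normally an ethyl ester, which can label nonspecifically in detergent extracts and hide scarce proteases. Just before use, convert some to the free acid by incubating 100 µM probe in 10 mM NaOH and 10% DMSO for one hour in the dark.
2. Homogenise 10 mg on ice in 100 µl of 50 mM acetate pH 5.5, 0.1% Triton X-100 and fresh 2 mM DTT, without inhibitors. Clear by centrifugation and measure protein. Try 0.5% CHAPS if yield is poor.
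3. Label 20 µg with 1 µM probe for an hour at room temperature, testing both forms since your enzymes may prefer either. Include controls without probe and, for each form, with 30 minutes of 20 µM E-64 pretreatment.
4. Boil in reducing buffer, run a 12.5% gel until the dye front leaves, and scan before staining. Expect bands around 20 to 40 kDa, possibly containing several enzymes each.
5. Keep the form giving clearer E-64-sensitive bands. Compare pH 4.5 to 7, then 0.1 to 2 µM probe, then incubation time. If everything is blank, test the probe on mouse liver. If proteins degrade, shorten the incubation.

The method is ready when three independent extractions give the same profile, band intensities agree within about 20%, and signal scales with protein loaded. Then fix the conditions, mix seasons across gels and include a pooled reference on each.

Keep some unlabelled animals at -80 °C for later enrichment with biotinylated DCG-04 and mass spectrometry against the transcriptome.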